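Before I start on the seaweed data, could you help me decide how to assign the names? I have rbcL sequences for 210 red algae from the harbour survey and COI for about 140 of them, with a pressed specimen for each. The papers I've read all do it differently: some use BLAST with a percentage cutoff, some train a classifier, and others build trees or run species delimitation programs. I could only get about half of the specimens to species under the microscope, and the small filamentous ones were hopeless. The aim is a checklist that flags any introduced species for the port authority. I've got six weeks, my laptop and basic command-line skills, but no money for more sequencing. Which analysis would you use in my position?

I'd use BLAST to find candidate names, then confirm them with a tree for each family or difficult genus. That runs easily on a laptop and exposes the misnamed references common in red algae. Make rbcL the backbone, since you have it for everything, and use COI to separate close relatives.

- In week one, trim the reads, check their translations and collapse identical sequences. List the introduced reds known from your region and neighbouring coasts.

- In week two, search both markers against GenBank, and COI against BOLD. Download the best matches, their relatives and your listed introductions, favouring sequences from types or taxonomic revisions. Note which plausible species, native or introduced, lack references for each marker, since BLAST can only return another name for those.

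- In weeks three and four, align each marker with MAFFT on its automatic setting, trim to the region you sequenced and run IQ-TREE with model selection and 1,000 ultrafast bootstraps. Accept a name when your sequence groups with trustworthy, independently identified references and apart from the nearest other species. If a top hit sits far from others of its name, set it aside until verified, because even a perfect match to a complete organelle genome can be misnamed. As rough guides, look for at least 99.5% identity in rbcL and 98% in COI, though some sister species share rbcL.

- In week five, revisit the pressed specimens for every marker conflict and possible introduction. A filament that returns the name of a large seaweed may be giving you its host's DNA.

- In week six, update names in AlgaeBase, check introduced status in WRiMS and regional lists, and write up.

Grade each identification as confirmed, probable or genus only, and list native, introduced or uncertain origin separately, alongside the voucher number and supporting accession. Send any new regional record to a specialist as soon as you spot it, because the port may act on it.

A classifier is better for thousands of sequences with a well-curated library. Delimitation is useful for counting unnamed species, so run ASAP on COI if many remain, but it cannot supply names. Leave those as, for example, Ceramium sp. 1, since a missing match is no evidence of introduction.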